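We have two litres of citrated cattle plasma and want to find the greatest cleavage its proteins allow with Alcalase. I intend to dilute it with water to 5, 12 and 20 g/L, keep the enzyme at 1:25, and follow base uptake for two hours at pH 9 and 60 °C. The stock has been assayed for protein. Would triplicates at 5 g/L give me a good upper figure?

Expect that figure to be about a third too low. Plasma's dialysable components suppress measured hydrolysis even at 5 g/L, and dilution leaves their amount per unit of enzyme unchanged. First dialyse cold against distilled water through a 14 kDa membrane, changing the water until it stays near 1 µS/cm. Remeasure protein, then calculate your dilutions and enzyme doses from that result. The size of the gain may vary between plasma sources, so run reserved, untreated plasma alongside at 5 and 20 g/L. Take your upper figure from the dialysed series.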